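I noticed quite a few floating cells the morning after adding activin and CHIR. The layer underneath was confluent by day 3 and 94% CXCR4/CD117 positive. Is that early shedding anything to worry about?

No, that's normal. Switching to activin and CHIR in low-serum or serum-free medium kills a fair number of cells, usually most visibly over the first day or two, and floaters tend to look more numerous than they are. A confluent layer that is 94% CXCR4/CD117 positive is a very good endoderm induction, so carry on into the next stage on schedule.

At the next feed, rock the plate to lift the debris, aspirate, and rinse once gently with warm basal medium, which also clears leftover activin. Add medium down the wall of the well and handle only a few wells at a time, because the sheet can peel if it dries or takes a direct jet. You should see much less shedding from here.

I wouldn't change anything to reduce it next time. Lowering the CHIR or adding more serum might give you a cleaner-looking dish at the cost of poorer endoderm.

Shedding only matters if a future run leaves bare patches that haven't closed by day 3, or if your double positives fall below about 80%. The usual reason is starting too sparse, so first try seeding about 20 to 30% more cells, with 10 µM Y-27632 for the overnight plating. If the density was right and the loss coincides with a new CHIR stock, compare your usual dose with one 0.5 to 1 µM lower, since the useful range is narrow. If the layer lifts as an intact sheet, look at the coating and how forcefully the wells are being fed.

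While this run is fresh, write down the seeding density, starting confluence and activin and CHIR lots, and keep any photos. Knowing how much death a 94% run can show will help you judge the next one.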